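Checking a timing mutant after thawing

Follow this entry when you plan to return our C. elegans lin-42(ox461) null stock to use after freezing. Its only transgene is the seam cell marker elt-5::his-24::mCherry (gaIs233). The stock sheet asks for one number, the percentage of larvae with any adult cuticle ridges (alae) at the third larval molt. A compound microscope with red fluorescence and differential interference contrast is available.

Score the stock as it is. Markers distort this number when the null carries scm::gfp (wIs51), which almost eliminates early alae, or mlt-10::gfp (mgIs49), which brings them down to about a quarter of animals. Our stock has gaIs233, with which essentially all ox461 animals still make them, so no unmarked comparison is needed.

1. Let the thawed stock recover, then hatch eggs thinly on OP50 at 20°C. Keep food plentiful, because starved larvae can lose the phenotype.
2. Select at least 20 larvae at the third molt by looking for vulval invagination. Elapsed time is an unreliable measure of stage in this mutant.
3. Find the seam using the red nuclei, since the ridges form over these cells.
4. Switch to differential interference contrast and focus on the surface, because the marker does not label the ridges themselves.
5. Count both partial and complete alae as positive, since the sheet asks about any ridges.
6. Divide positives by animals scored and multiply by 100. Expect a value near 100, and enter your result on the sheet.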